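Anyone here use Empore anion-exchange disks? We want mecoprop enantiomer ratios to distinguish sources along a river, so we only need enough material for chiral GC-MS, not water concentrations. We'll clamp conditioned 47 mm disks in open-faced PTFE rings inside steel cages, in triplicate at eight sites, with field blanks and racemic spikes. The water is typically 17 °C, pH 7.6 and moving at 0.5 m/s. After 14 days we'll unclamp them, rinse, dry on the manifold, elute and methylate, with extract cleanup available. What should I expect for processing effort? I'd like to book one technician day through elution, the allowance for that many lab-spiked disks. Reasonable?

Eight sites in triplicate give 24 disks, plus blanks and spikes. One day is plausible when each is clean, intact and drains freely, as a lab-spiked disk does. Will these come back in that state?

At pH 7.6 mecoprop is anionic, so the sorbent is appropriate. Competing ions and variable flow will affect uptake, but should treat both enantiomers alike, and you need no calibrated sampling rate.

What arrives with the mecoprop? For two weeks, water at 0.5 m/s will carry silt and microbes onto an exposed, soft mesh of PTFE fibrils and resin. Cages stop large debris but admit fine particles, and 17 °C favours biofilm. The disks risk returning clogged, abraded or fragile, with some analyte already lost on shed resin.

Next, the retained mecoprop must survive unclamping and rinsing, then leave in solvent drawn through that same disk. Rinsing will not reliably remove embedded silt. A clogged disk dries and elutes slowly, while a torn one lets solvent bypass the sorbent. Just 20 extra minutes of handling per field disk adds eight hours. Extract cleanup comes too late to help, and neither blanks nor clean spiked disks reproduce this exposure.

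Could the mecoprop itself change? Biofilm can degrade it enantioselectively, so growth directly on the sorbent also poses some risk to the ratio. Racemic spikes would reveal bias in methylation or measurement, but not that field history. A porous cover would keep both particles and most cells off the disk, at the cost of slower uptake.

I would not book on the one-day allowance yet. Cover the exposed faces with polyethersulfone membranes, and first deploy three covered disks for 14 days at a silty site where you expect little mecoprop, timing their processing. If they handle like lab disks and give measurable enantiomer peaks, book the day. Otherwise, scale the booking to the measured time, including extra disks to pool if the signal is weak.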